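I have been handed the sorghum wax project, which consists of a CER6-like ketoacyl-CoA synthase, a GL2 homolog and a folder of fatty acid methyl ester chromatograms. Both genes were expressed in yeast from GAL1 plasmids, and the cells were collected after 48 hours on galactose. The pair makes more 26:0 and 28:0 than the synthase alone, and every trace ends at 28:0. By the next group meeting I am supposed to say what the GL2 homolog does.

My first impulse is to write that it raises output without changing length. But these traces describe just one way of growing the cells. Maize pairs can stop at the yeast's own limit of 28:0 after galactose induction, yet reach 30:0 with constitutive expression in a longer glucose culture. I could be missing a whole elongation cycle, so here is what I need to do.

1. I will move both genes behind GPD (TDH3) on high-copy plasmids and grow the cells in selective glucose medium at 30°C for 72 hours. This is the change that matters most. It is unknown whether promoter, sugar or time is responsible, so I will adopt all three.
2. My host will be a wild-type diploid with its elongase intact. An ELO3 deletion haploid sounds cleaner, but such strains can fail to show extension even when the plant genes are expressed.
3. Alongside the pair I will grow empty vectors, synthase alone and GL2 homolog alone, each in triplicate.
4. I will check with standards that I can detect traces of 30:0 and longer, then score total amount and longest chain separately. I will claim extension only for a longer product that every control lacks.
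5. I will repeat the experiment in a second diploid strain.

The support for this regime comes from maize, and galactose works for Arabidopsis pairs, so sorghum needs its own check. If the regimes disagree and I want to know why, I can compare GAL1 on galactose with GPD on each sugar, sampling at 48 and 72 hours.

At the meeting I will report the increase with its promoter, medium, time and host, and say that those conditions may conceal extension. Even a new peak would prove neither binding nor the mechanism in sorghum, so I will also ask about mutants or complementation.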